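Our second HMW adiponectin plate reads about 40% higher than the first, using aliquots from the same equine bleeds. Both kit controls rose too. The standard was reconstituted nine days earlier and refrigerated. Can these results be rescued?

Probably, yes. The likeliest cause is that the standard lost activity in the fridge, which lowers the curve and inflates samples and controls alike.

Compare raw absorbances. If plate two's standards fell while its samples and controls stayed similar, that's your answer. If the standards held and everything else rose, check dilutions and incubation times.

Plot the shared samples against each other. If the ratio is steady across the range and matches the shift in both controls, divide plate two by that factor (about 1.4) and report the correction, provided plate one's controls were in range.

If the ratio varies, or results are for clinical decisions, rerun with freshly reconstituted standard. Next time, freeze single-use standard aliquots if the insert allows, and put an equine plasma pool on every plate.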